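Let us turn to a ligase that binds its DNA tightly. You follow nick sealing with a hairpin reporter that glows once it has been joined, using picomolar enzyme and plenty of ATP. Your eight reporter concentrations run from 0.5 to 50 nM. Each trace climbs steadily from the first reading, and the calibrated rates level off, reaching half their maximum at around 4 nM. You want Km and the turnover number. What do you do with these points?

You fit all of them. Beacons can mislead you when they are concentrated, perhaps above a few hundred nanomolar, although the boundary is uncertain. There the glow can trail the chemistry, and you would restrict the range and check any downturn on a gel. But look at our highest concentration. It is just 50 nM, the traces start promptly, and we have already passed ten times Km. So use v = Vmax[S]/(Km + [S]), divide Vmax by the enzyme concentration, and report both constants with their usual errors.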